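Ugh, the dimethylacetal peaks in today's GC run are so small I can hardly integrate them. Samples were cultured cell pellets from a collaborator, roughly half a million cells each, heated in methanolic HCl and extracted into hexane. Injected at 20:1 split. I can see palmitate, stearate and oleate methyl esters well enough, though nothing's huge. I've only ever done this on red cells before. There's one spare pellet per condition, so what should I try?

Most likely too little is reaching the column, so save the spares and rerun your existing extracts splitless. Concentrate them gently under nitrogen to about 30 µL in an insert, then inject 1 µL with the purge opening at one minute and the oven starting near 50 °C. If splitless isn't available, try 5:1.

Run a red cell preparation and a blank alongside. Weak dimethylacetals in the red cells too suggest old methanolic HCl or a dirty liner, so replace those before using the spares.

If the control works and your methyl esters become strong while dimethylacetals stay tiny, the cells are probably low in plasmalogens. Compare 16:0 dimethylacetal to palmitate ratios, ideally against control skin fibroblasts, and ask what the cells are, since liver-derived lines can have far less than red cells. HepG2 can be very low, as can the IHH hepatocyte line, where a PEX7 defect impairs plasmalogen synthesis.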